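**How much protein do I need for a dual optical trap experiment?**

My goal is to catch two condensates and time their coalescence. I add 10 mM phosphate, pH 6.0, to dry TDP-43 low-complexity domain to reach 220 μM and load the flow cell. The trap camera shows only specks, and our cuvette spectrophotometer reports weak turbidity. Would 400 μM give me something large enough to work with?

Specks and weak scattering can arise together when this domain condenses at high concentration and stops growing almost at once. Very small droplets scatter poorly, so the liquid can look nearly clear while being far above saturation. Traps will not fix this, because stalled droplets can be held together for minutes without coalescing.

Go down instead. Mix your sample one to one with its own buffer and observe for several minutes. Bigger droplets and stronger scattering point to stalled growth, although 110 μM will probably still be too high for fusion.

Then make fresh samples at 20, 40 and 80 μM, trying 40 first. Adjust them to the same final pH, since the powder can carry acid. At a fixed sample age, bring pairs together and keep the concentration at which micrometer-sized droplets merge most reliably. Run thioflavin T alongside and collect your traces during its lag phase.

These concentrations have only thin support and may shift with your construct, so let your own trapped pairs decide.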